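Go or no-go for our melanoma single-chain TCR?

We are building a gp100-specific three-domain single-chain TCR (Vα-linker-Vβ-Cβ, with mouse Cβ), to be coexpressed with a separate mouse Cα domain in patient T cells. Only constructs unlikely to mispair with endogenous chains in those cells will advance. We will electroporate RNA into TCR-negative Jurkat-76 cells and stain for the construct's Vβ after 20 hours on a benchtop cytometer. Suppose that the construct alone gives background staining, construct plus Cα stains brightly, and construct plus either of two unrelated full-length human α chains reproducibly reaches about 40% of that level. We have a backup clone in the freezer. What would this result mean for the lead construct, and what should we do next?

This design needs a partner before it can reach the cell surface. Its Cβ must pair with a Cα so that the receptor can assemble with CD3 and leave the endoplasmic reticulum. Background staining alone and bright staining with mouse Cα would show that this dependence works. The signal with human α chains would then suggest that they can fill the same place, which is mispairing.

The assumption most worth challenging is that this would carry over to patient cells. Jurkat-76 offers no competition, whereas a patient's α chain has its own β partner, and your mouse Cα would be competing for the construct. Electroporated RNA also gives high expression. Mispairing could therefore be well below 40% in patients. Would a construct that behaves well in patients look any different in this test? Not necessarily. An α chain that greatly prefers a normal β could still settle for your construct when nothing else is offered. The assay therefore cannot separate a weak, last-resort interaction from one strong enough to matter, and your rule depends on that distinction. Testing the backup the same way would leave the same ambiguity.

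The missing partners can simply be added as RNA. A full-length β from a different Vβ family would show whether α still brings your construct to the surface when it has a choice. Samples that also contain mouse Cα need a gp100 multimer readout, because Vβ then stains correct and incorrect assemblies alike. No argument fixes how far the signal will fall. Severalfold reductions have been measured in experiments on a small number of these receptors, but some mispairing can persist.

Make no decision on the 40%, which probably overstates the risk. Retest the lead against competing β and mouse Cα, and judge what remains. If little does, verify that in primary T cells before advancing.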